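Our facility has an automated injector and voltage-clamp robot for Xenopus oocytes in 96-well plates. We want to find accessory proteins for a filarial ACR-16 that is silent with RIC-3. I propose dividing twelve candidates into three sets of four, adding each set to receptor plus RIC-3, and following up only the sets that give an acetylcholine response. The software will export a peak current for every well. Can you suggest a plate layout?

Put all twelve individual additions in the first round. Your design assumes that a set responds whenever one member works. For Brugia malayi ACR-16 that is false: NRA-2 or EMC-6 gives a small current with RIC-3, while pools containing them give less or none. It is not established for other silent receptors, so have the plates test yours.

Lay out seventeen conditions from one oocyte batch: receptor plus RIC-3, the twelve single additions, your three sets, and a proven related receptor. Include NRA-2, EMC-6 and NRA-4 among the singles. Their C. elegans versions are workable at 12.5 ng of each cRNA in 50 nL.

Run all conditions on day two with 100 µM acetylcholine, and again on day three. Confirm the leader in another batch, balancing total RNA with an unrelated cRNA to tell interference from RNA load. If only the control responds, try pairs next.

Do not let the software eliminate candidates because their set is negative. Advance the best single addition unless a set performs at least as well.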